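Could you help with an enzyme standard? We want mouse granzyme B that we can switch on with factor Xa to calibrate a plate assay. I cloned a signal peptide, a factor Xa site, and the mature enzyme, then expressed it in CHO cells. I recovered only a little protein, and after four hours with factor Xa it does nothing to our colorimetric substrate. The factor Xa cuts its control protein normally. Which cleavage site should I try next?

Keep your site for now and change what precedes it. Granzyme B can express poorly and appear inactive with only a cleavage site ahead of it. Trypsinogen's acidic, enterokinase-cleavable segment can help, although it is foreign to granzyme. Swapping sites would leave that possible weakness in every construct.

1. Build signal peptide, acidic segment, factor Xa site, and mature granzyme, with any tag at the C-terminus. Cleavage must expose the exact mature N-terminus.
2. Express it beside your original, and measure yield and activity per milligram separately. If both improve, the scaffold was holding you back.
3. Sample with and without factor Xa for at least a day, since granzyme activation can take about that long. At the plateau, divide activated Vmax by untreated Vmax.
4. Check segment removal on an immunoblot, and sequence the new N-terminus.
5. Keep enterokinase away, because it can also activate the product.

Support for this design is limited and comes from activation by prostate-specific antigen, so let your paired constructs decide whether it carries over.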